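TetR fusions are meant to identify protein domains that turn genes on: TetR grips DNA beside a reporter, and the attached candidate activates it. In a rodent malaria parasite, however, TetR can drive the reporter with no candidate attached, for unknown reasons. Positioning a protein can thus produce the very effect sought from its specialized part.

**Exercise**

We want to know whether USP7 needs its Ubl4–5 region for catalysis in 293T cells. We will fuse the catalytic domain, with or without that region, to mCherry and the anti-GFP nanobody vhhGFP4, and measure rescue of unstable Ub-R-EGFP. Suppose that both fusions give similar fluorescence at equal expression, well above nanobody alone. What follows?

**Solution**

Both proteins are fixed onto their target, so occupancy could pass for function. The bound fusion corresponds to TetR on DNA, and catalysis to the candidate's activity. An impaired enzyme could look fully competent, and we would wrongly declare Ubl4–5 dispensable. Although TetR alone is the proper control for a domain, nanobody alone is insufficient for catalysis, because it also lacks the enzyme's bulk.

Nothing yet follows about Ubl4–5. Tightly tethered USP7 stabilizes this reporter almost completely even when dead, possibly by obstructing its degradation. Rebuild both fusions with the weaker R35Q nanobody, which preserves recruitment while letting catalysis determine the signal. Give each a catalytically dead twin, and compare at matched mCherry. If the region is needed, deleting it should shrink the gap between active and dead versions.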